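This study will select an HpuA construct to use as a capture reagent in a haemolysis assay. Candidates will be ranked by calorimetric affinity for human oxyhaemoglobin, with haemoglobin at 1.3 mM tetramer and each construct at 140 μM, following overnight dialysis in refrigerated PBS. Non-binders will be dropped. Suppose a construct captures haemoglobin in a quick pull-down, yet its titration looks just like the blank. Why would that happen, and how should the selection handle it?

Overnight dialysis without reductant can eliminate a real interaction, even in the cold. This is established for one HpuA version with human oxyhaemoglobin at these concentrations, so we will treat every candidate as potentially susceptible. The affected protein has not been identified. Oxidative injury to haemoglobin and oxidation of receptor cysteines are possibilities that remain untested.

No construct will be dropped on such a trace. Because the case for reductant comes from practice, with no documented paired test, we will check it directly. Fresh stocks of both proteins will be divided, with one pair dialysed in PBS and the other in PBS plus 1 mM β-mercaptoethanol. We will titrate both identically at 25 °C and subtract their respective haemoglobin-into-dialysate blanks.

- If reductant clearly improves binding, we will adopt it and repeat all unprotected negatives, without assigning the failure to either protein.
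- If the unprotected pair binds equally well or better, we will retain plain PBS.
- If both traces are flat, the result is inconclusive, and undialysed material will go to pull-down or NMR.

We will choose the capture reagent only after these repeats.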